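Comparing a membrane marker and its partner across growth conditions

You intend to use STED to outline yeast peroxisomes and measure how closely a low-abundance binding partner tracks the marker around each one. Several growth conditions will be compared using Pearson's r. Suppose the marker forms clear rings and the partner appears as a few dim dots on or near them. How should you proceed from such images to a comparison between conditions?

Those dots may locate the partner without supporting an intensity profile, which needs more signal. In Hansenula polymorpha, HaloTag outlines peroxisomes clearly when attached to Pex3, yet on Atg30 it gives a very faint STED signal that remains sparse as expression increases. The likely explanation is too few molecules per STED spot, though inefficient labelling and real clusters are also possible. Independent noise pushes r towards zero, so conditions that differ in partner abundance can appear to differ in colocalisation.

Carry-over to other proteins and organisms isn't established, so test your own partner before trusting its STED profile. Take fixed cells at the lowest expression you need, image them twice, and compare the two profiles along each ring. A profile that does not repeat is too noisy to correlate. Repetition addresses noise only and does not show complete labelling.

For a faint, sparse partner, begin with this arrangement:

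1. Fuse the partner to GFP and image it in confocal mode. This choice matters most, and it sets the comparison at confocal resolution.
2. Fuse the marker to HaloTag, which labels Pex3 more densely than SNAP-tag, and stain with a silicon rhodamine dye.
3. Acquire the marker by STED simultaneously with the GFP.
4. Fit a circle to every STED ring and sample both channels along it, using twice the band width for the less sharply resolved GFP.
5. Smooth the profiles with a moving average and calculate Pearson's r for each organelle.
6. Present partner intensity with every coefficient.
7. Draw no conclusion of independence from a near-zero r where GFP is barely detectable or the organelles are too small for confocal imaging, as happens with Atg30 on glucose.

Keep dual STED for densely labelled pairs or for questions of general location. For correlating the dim partner described here, move it to confocal GFP.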